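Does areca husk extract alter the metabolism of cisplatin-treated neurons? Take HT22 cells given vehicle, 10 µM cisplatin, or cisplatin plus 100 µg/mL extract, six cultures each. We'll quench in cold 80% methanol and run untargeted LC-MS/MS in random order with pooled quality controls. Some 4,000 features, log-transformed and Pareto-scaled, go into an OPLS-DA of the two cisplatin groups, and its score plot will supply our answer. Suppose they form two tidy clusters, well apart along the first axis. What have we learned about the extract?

An HT22 cell receiving cisplatin accumulates DNA damage, and the extract could plausibly change its response. Its metabolites can also shift within seconds to minutes during harvesting, but prompt cold methanol quenching largely preserves them, and both groups share that handling.

The larger problem arises after measurement. OPLS-DA is given the group labels and builds its first axis specifically to separate them, moving unrelated variation onto other axes. With twelve samples and about 4,000 features, a separating combination is practically always available. Roughly 200 features would reach p < 0.05 even if the extract did nothing. Twelve identically treated cultures, labelled arbitrarily, would typically give two tidy clusters too. Random run order, pooled controls and scaling do not prevent this.

The score plot therefore reveals essentially nothing about whether the extract alters metabolism, because it would look this way with or without an effect. The same data can still answer the question. Cross-validated Q² should be compared with models refitted under permuted labels, using all 462 distinct six-versus-six splits, alongside unsupervised PCA and feature tests with false discovery control. Compounds from the extract itself should be excluded, using an extract-only blank, before a validated difference is attributed to cellular metabolism.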